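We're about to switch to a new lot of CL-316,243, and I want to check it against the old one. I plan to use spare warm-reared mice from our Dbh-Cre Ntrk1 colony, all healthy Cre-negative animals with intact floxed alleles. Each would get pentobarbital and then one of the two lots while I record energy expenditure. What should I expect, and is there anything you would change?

Expect a clear rise in energy expenditure, similar for both lots if they are equally active.

The animals to worry about in that colony are the Cre-positive flox/flox mutants, which lose sympathetic innervation throughout the body. Their response can be badly blunted under pentobarbital even with normal brown fat, and they should be tested awake. Yours carry no Cre and have intact alleles, so their sympathetic nerves are in place and that problem doesn't arise. Anesthesia will help here by keeping movement out of the traces.

Randomize the mice to lots, balancing sex and body weight. Prepare both solutions in the same way, and interleave the lots across chambers and days. Keep the anesthetic regimen and temperature constant, obtain a steady baseline, and measure the rise over the same preset window. Decide beforehand how large a difference you would tolerate, then compare the lots with adjustment for sex and weight.

Run your standard pentobarbital assay, and accept the new lot for use at that dose if the confidence interval for the difference lies within your tolerance.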